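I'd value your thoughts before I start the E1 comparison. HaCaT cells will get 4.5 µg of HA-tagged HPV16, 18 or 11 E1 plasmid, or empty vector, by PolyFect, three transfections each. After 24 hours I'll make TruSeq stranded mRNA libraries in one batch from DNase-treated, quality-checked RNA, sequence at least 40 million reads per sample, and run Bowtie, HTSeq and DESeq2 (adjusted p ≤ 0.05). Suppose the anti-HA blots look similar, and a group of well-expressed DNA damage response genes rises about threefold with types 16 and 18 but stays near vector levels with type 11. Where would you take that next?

The signal begins as mRNA in a mixture of transfected and untransfected cells. HaCaT cells often transfect modestly, and detached cells are left behind at harvest, but both effects would tend to shrink an induction. Similar HA blots argue against failed type 11 expression, although they average over the well. Uneven delivery would have to put type 11 into several times fewer cells, each making correspondingly more protein, to explain the contrast. That is unlikely with matched transfections.

The RNA then passes through DNase treatment, enrichment for polyadenylated transcripts, fragmentation and amplification. Non-polyadenylated and broken molecules are lost, and some sequences amplify better than others, but these biases act similarly on a given gene across one batch of intact samples. Bowtie misses junction-spanning reads if aligned to the genome, and HTSeq discards ambiguous ones. Those losses also largely cancel between conditions. Well-expressed genes should retain hundreds or thousands of counts, so DESeq2 can comfortably resolve threefold changes with three replicates. A processing artefact is very unlikely to raise one functional group with two constructs alone.

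The final number therefore reflects mRNA abundance, leaving its cause open. E1 is a helicase that can damage host DNA and stall cells in S phase, where many repair genes are more highly expressed. That would be a real E1 effect, but it shapes the follow-up.

The result should be taken as a real difference between these E1 proteins and pursued mechanistically. Confirm a few genes by RT-qPCR in fresh transfections, and directly test types 16 and 18 against 11 in DESeq2. Then measure γH2AX, phospho-CHK2, EdU and DNA content in cells matched for nuclear HA signal, since type 11 could cause damage without inducing these transcripts. ATPase-dead E1 mutants and ATM or ATR inhibitors would test the route. Finally, repeat in primary keratinocytes, because HaCaT cells carry mutant p53.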